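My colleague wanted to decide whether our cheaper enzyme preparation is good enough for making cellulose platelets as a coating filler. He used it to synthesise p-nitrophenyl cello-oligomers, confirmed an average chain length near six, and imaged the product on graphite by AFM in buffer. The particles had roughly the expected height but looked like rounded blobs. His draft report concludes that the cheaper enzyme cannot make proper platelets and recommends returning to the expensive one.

These images cannot justify rejecting the enzyme. Graphite itself gives this material a soft, rounded, poorly resolved appearance, with little change in height to betray the problem. He should put both enzymes' products on fresh mica, where rigid sheets are expected. For each, he should air-dry 60 µL at 4 mg/mL on 1 cm² for 16 hours, rinse, and image gently under acetate buffer before comparing isolated particles. As the supporting evidence is slim, adding mica images of the very batch he condemned is also the direct check on this explanation.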